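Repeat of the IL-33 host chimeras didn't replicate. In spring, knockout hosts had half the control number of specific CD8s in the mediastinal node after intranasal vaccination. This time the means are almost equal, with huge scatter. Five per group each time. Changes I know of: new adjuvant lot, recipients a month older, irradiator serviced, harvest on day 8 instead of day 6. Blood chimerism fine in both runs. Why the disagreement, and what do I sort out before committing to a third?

My best bet is that five per group is too few for this variability, with harvest day the likeliest real difference between runs. Spring may have overestimated the effect, and a noisy repeat could easily hide a twofold one. Plot individual counts on a log scale and compare confidence intervals for the two knockout-to-control ratios, because the runs may not actually disagree.

Timing matters because day 6 catches expansion, whereas by day 8 many effectors have left for the lung, and a delayed knockout response could have caught up. The scatter points more toward uneven intranasal delivery or incomplete recovery of the node. Check whether low responders also had small nodes. Low totals with normal specific frequencies suggest recovery, while low totals and frequencies suggest dosing. Standardize anesthetic depth, operator and volume, usually 30 to 50 microliters to reach the lung.

The adjuvant comes next, since a different potency could change the dependence on IL-33. Compare lots in a few wild-type mice if any old stock remains, and reserve one lot for the study. A month of age is unlikely to explain much, and good chimerism argues against the irradiator, though I'd check the service dosimetry and T cell chimerism specifically.

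Commit to a third run once a wild-type pilot gives tight responses. Make day 6 the primary endpoint and calculate group size from your observed variance, expecting roughly 10 to 12. Add day 8 if you can afford it, harvest blind, and collect lung and spleen too. A deficit only on day 6 would suggest delay, while a well-powered null on day 6 would be good reason to let the spring result go.

Both readings assume comparable node swelling, so include a few unvaccinated chimeras of each type. Irradiated iNOS-deficient hosts can fail to trap lymphocytes, which mimics poor expansion, though this may not apply to IL-33. If only your knockout hosts' nodes fail to swell, leave the expansion question open and compare with unirradiated mice of both genotypes.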